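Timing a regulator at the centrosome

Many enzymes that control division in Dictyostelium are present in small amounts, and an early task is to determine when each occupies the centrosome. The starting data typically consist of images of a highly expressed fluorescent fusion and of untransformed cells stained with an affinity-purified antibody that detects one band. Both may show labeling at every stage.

It is customary to treat such agreement as proof of permanent residence, but the methods can err in the same direction. Overexpression can prolong localization, while an antibody may cross-react with a structural protein hidden in the same band. Neither result validates the other.

Instead, fuse mNeonGreen to the chromosomal gene under its own promoter, verify that the strain is healthy, and film divisions with a red tubulin marker. Record when the signal becomes detectable and when it fades. Remedy dim images with a tandem tag, keeping expression native.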